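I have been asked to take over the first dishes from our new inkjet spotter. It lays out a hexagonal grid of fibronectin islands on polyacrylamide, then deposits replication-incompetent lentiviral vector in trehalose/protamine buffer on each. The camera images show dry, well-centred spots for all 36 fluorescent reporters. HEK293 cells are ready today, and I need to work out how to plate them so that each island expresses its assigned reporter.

Dried vector appears to stay largely where it was printed and to transduce the cells that land on it. That should hold for inkjet spots too, so a free-diffusion estimate would exaggerate the spread. My habit would be to rinse before and after plating, but either rinse can increase mixing, possibly by sweeping vector or loosely attached cells next door.

I will therefore keep the dishes on ice and seed them today, unrinsed. I will gently add cells in complete medium at about 40% confluence, leave them still for 30 minutes at room temperature, and carry them smoothly to 37 °C and 5% CO₂ in that same medium. Floating cells can stay, because they cannot grow on the bare gel.

After two to three days, I will divide fluorescent cells by total cells on the vector-free islands. The advice against rinsing rests on one laboratory's qualitative experience, and the mechanism is untested, so I can rinse a spare dish from this run for comparison. A wash enters my protocol only if that dish is cleaner.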